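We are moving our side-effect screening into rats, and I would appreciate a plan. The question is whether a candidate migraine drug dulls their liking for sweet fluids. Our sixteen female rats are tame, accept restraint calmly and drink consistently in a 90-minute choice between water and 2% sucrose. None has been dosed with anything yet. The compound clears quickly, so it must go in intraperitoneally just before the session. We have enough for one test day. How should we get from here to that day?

Most people would add a few more days of handling, give the drug and compare preference with the previous week. But handling does not familiarize an animal with being injected. In male mice, an unfamiliar intraperitoneal injection, even of saline, can increase water drinking while leaving sucrose drinking nearly unchanged. Since preference is 100 × sucrose / (sucrose + water), a harmless drug could appear to blunt reward. A disturbed vehicle group could also hide a real effect.

The evidence is thin even in mice, and it does not cover rats, females or 2% sucrose. Measure the vehicle response before spending your compound, and reserve about two weeks.

1. Run three or four sessions without injections to establish each rat's range for water, sucrose and preference. Put bottles on an empty cage too, and subtract their losses, because drip can rival true water intake.
2. Give a real vehicle injection immediately before the next session, using the planned volume. See whether water rises above its earlier range.
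3. Repeat this every day, including weekends, right up to dosing. In mice, the response can keep returning with alternate-day injections and fade with daily ones, although accumulated experience may contribute as well as spacing.
4. Decide readiness from water intake on injected days. A workable, unvalidated rule is three sessions in a row with water and preference inside the uninjected ranges. Extend the series if water remains high. Steady sucrose intake, steady total intake and normal drinking on a day off cannot establish readiness.
5. Take the closing vehicle sessions as the baseline, then randomize the rats to drug or vehicle for the same test day.
6. Analyze each fluid before interpreting preference. Extra water in both groups points toward the injection and calls for further habituation and a retest. A lower percentage with intact sucrose intake is insufficient evidence that the drug dulls reward.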